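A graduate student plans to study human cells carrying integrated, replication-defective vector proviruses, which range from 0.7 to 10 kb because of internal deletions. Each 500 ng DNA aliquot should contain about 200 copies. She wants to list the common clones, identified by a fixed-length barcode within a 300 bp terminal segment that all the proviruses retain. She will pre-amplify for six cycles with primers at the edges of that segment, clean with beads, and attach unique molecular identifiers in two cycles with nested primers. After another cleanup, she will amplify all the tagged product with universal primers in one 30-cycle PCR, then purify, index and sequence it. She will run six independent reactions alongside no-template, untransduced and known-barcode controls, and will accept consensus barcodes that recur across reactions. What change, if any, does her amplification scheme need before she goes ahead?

A range of 0.7 to 10 kb suggests a familiar danger, because short templates usually outcompete long ones in PCR. Here, however, the primers bound a 300 bp segment that every provirus retains, and the barcode has a fixed length. Every clone yields a product of the same size and almost the same sequence, so the deletions should give none of them an advantage.

Next, consider the six cycles that precede tagging. One original provirus can become as many as 64 copies, each of which may receive a different molecular identifier. The identifiers therefore count copies, and an early polymerase error can survive as a convincing consensus. This would matter if she were counting proviruses or hunting rare variants. She only wants a list of common clones, and the same error is unlikely to arise repeatedly in independent reactions. Meanwhile, pre-amplification helps her 200 starting molecules survive two cleanups and incomplete tagging.

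The single 30-cycle PCR might also look excessive. At best she enters it with around ten thousand tagged molecules, and a billionfold amplification would give a few micrograms, so the reaction may well reach a plateau. Late cycles encourage incomplete strands to switch templates. Yet a switch in the shared sequence generally pairs an existing barcode with another identifier, without inventing a new barcode. Such products should be a minority within each identifier family, and she is not trying to link the barcode to a distant feature. Splitting this PCR or trimming its cycles would be unlikely to change her list.

Sampling sets the real limit. A clone making up 1% of the proviruses contributes about two copies per aliquot and should be present in about 86% of aliquots, so it will very probably recur among six, even with some losses. A clone at 0.1% will often fail to recur, which is acceptable for her purpose. Contamination could also produce recurring barcodes, but the no-template and untransduced controls address that, while the known-barcode control shows whether the process generates false ones.

We can therefore be quite confident that the scheme suits the question she is asking. It needs no change, and she should go ahead.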